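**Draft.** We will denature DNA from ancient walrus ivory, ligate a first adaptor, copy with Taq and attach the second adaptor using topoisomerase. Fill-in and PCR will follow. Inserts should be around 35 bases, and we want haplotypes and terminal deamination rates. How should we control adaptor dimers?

**Comments.** Whatever removes the by-product will also touch the feature being measured, and fragile features lost in processing look naturally absent. Gel filtration can similarly pull apart charge-bound proteins through salt and dilution, disguising them as non-binders.

Your inserts are too short for size selection, which makes digesting a uracil adaptor with UDG and APE 1 tempting. But deaminated cytosine is also uracil. Despite prior copying, you would lose the 3′ C-to-T signal while 5′ damage, yield and mapping rate looked normal. Preserve both ends as follows.

1. Order a short, HPLC-purified, 5′-phosphorylated first adaptor with an abasic dSpacer near its 5′ end.
2. Omit both enzymes, fill in at 72°C for five minutes, and amplify with a uracil-tolerant polymerase.
3. Include a blank and input dilutions, since dSpacer suppresses dimers less effectively with very little DNA.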